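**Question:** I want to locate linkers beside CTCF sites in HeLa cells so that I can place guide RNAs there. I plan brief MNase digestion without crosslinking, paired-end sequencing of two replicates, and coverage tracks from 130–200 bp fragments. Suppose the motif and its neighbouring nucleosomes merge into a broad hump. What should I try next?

**Best answer:** Look at what qualifies for your track. Size is the only entry requirement, and unlike objects that meet it get added together. Microbiologists face this when a particle from bacteria kept cold in vancomycin, possibly a product of lysis, sediments beside ribosome precursors and is mistaken for one.

With your preparation, occupied CTCF sites can give central fragments around 122–137 bp, sometimes longer. Bound factor may thus be counted as nucleosome, filling the central gap and making you reject usable targets. Other labs get mixed results, so first plot length against midpoint distance from the motif and look for a central cluster.

Then split your existing reads. Try 162–188 bp for flanking nucleosomes, adjusting the minimum to clear that cluster. Leave out 138–161 bp, canonical length included, and give 122–137 bp its own track. Don't treat the resulting gap as free DNA, since it may hold CTCF or fragile nucleosomes. Before naming its occupant, run CTCF ChIP in the same cells and H3 ChIP after light and heavier digestion.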